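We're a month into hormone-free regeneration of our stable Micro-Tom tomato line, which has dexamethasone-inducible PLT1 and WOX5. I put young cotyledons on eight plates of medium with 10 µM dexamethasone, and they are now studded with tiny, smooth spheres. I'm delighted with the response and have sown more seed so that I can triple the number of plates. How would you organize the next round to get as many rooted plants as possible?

Hold off on pouring more of those plates. Your spheres sound like globular structures, which form abundantly on that medium but fail to develop cotyledons. Apply the dexamethasone from an alginate bead instead. You will see fewer embryos, but they can grow into plants.

1. Pipette sterile 1.6% alginate in 10 µl drops into excess 1% calcium chloride.
2. Give the beads over an hour in liquid Murashige and Skoog medium (with vitamins, 20 g/l sucrose and 0.5 g/l MES, pH 5.8).
3. Load them in that medium plus 10 µM dexamethasone.
4. Arrange fresh cotyledons on medium without hormones or dexamethasone, and put a bead on each upper face.
5. Inspect at four weeks, and transfer embryos to inducer-free medium once cotyledonary. Budget about eleven weeks from induction to shoots.

Try two hours of loading and a single bead left until embryos emerge, though neither is optimized. Conversion rates are unmeasured, so keep a few current-style cultures and solvent-only beads as controls, and compare cotyledonary embryos and rooted plants per explant.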